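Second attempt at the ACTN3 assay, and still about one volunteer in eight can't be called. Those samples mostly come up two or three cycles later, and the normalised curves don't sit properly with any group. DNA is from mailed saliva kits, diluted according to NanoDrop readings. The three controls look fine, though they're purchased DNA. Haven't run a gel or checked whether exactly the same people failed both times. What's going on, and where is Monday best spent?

The likeliest problem is the saliva DNA, so spend Monday on the samples before changing the assay. Clean purchased controls show that it works on good template.

- Too little human DNA is my first bet. NanoDrop also counts bacterial DNA and RNA, which vary greatly in saliva. A delay of two or three cycles suggests roughly four to eight times less template, and weak reactions normalise badly. The fix is to match inputs by Cq, since even Qubit counts bacterial DNA.
- Carryover of salts, preservative or ethanol comes next, because it can both delay amplification and shift the melt. Dilution or a column or bead cleanup should cure it.
- An extra sequence variant is worth considering for the few that amplify roughly on time but still melt oddly. Those need sequencing with outside primers, since a variant hidden under an assay primer can skew a heterozygote's curve toward a homozygote's.

First, spend ten minutes comparing the two runs. The same people failing points to their DNA, whereas different people, especially in edge wells, points to pipetting or sealing. Check too whether the failures had low 260/230 ratios or were among the least diluted.

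Then run four to six failures, two good saliva samples, your controls and water in duplicate. Test the saliva DNAs at the usual input, four times more and a fourfold dilution. Clean DNA should move about two cycles each way. If more template restores the call, you were underloading. If dilution costs much less than two cycles or improves the curve, clean up that sample. Put a few products on a 3% gel afterwards, as a small extra band would reveal primer-dimer in the weak reactions.

For the full rerun, aim for Cq values below 30 and within about a cycle of each other, and include sequence-confirmed saliva samples as references so that the backgrounds match. Sequence or recollect any that still fail. Avoid forcing or simply dropping those calls, since either could bias your genotype frequencies.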